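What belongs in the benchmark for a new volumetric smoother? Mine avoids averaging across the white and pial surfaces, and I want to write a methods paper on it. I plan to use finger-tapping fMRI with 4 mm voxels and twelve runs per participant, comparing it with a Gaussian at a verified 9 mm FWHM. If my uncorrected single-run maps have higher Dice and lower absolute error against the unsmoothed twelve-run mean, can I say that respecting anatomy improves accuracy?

That result would not support the claim. Under these conditions, constrained smoothing does outscore a Gaussian, yet leaving the data unsmoothed beats both on your two metrics.

First add a no-smoothing arm and test both smoothers at 3, 6, 9 and 12 mm, so readers can tell a gain from a smaller loss. Build each reference from the eleven runs you aren't scoring, since shared noise may reward lighter smoothing.

Next, deal with the amount of averaging. Even at a verified FWHM, cutting connections at tissue boundaries means averaging fewer voxels. Some of your lead could come from that, although its share relative to reduced leakage is unsettled. Pass white noise through both smoothers on each participant's grid and measure the remaining gray matter variance. If yours leaves more, narrow the Gaussian until they match and rescore the held-out runs. Real noise is spatially correlated, so describe the match as approximate.

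If the lead vanishes, report a benefit of smoothing less. If it survives, credit anatomy, and recommend your smoother only at widths where it also beats no smoothing.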